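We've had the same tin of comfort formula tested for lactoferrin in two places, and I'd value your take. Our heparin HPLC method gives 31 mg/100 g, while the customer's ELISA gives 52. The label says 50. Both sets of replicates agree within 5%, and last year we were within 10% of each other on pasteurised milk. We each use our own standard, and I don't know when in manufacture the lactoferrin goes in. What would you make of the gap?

I would check these in order:

1. Your recovery is low. Comfort formula is usually partially hydrolysed, and recovery from it varies widely between labs, for unclear reasons. Spike the powder before extraction. Recovery near 60% would explain the gap. If it is low, pool two warm phosphate extractions, then try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 to aid release and capture, rechecking the spike each time. Otherwise dilute further and load less, or use standard addition.
2. Processing has denatured or fragmented some of it. Heparin HPLC measures intact, essentially native protein, whereas some ELISAs also detect damaged forms. Ask the manufacturer whether it goes in before heating or hydrolysis, or is dry blended.
3. The standards differ. Last year's agreement makes this less likely, but swap them if either lot has changed.

If your spike recovers well and the standards agree, both results may be valid, so agree with the customer whether the label means native or total lactoferrin.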